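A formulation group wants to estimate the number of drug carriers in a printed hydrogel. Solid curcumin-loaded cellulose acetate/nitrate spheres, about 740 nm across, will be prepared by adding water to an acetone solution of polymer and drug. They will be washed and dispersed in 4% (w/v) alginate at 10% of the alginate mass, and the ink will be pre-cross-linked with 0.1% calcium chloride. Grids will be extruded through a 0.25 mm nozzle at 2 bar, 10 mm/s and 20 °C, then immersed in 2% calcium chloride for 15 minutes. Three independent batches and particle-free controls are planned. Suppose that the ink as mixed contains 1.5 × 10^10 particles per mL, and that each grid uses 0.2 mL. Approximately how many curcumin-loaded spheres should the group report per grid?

The spheres pass through a narrow nozzle under pressure, so the count depends on whether they survive extrusion. At 740 nm, they are roughly 340 times smaller than the opening, which rules out individual spheres being squeezed by the walls. The relevant load is fluid shear. Assuming a nozzle about 10 mm long, with the full 2 bar dropping along it, wall stress is pressure times radius divided by twice the length, or roughly 1 kPa. Solid cellulose esters typically need stresses of tens of megapascals to yield, around ten thousand times more. Even a much shorter nozzle or somewhat porous spheres would leave a wide margin, so rupture will not affect the estimate.

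Calcium cross-linking traps the spheres in a mesh much finer than their diameter. Any gel shrinkage changes their concentration but leaves the number per grid the same.

The calculation is therefore 1.5 × 10^10 particles/mL × 0.2 mL. The group should report approximately 3 × 10^9 curcumin-loaded spheres per grid, calculated from the ink concentration.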